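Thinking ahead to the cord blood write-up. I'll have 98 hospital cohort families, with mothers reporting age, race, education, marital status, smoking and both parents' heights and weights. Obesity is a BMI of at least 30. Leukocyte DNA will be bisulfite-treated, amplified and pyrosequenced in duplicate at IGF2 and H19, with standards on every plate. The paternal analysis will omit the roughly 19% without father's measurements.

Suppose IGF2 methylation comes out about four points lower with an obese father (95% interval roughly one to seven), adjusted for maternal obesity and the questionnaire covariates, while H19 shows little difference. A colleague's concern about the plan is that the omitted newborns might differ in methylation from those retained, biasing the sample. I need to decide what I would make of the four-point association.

Your colleague's concern can be sized from the counts. You would retain about 79 newborns and omit 19. If the omitted babies simply had higher or lower methylation overall, that would move the cohort mean without necessarily changing the contrast between obese and non-obese fathers. To bias that contrast, the association itself must differ among those omitted, after allowing for your covariates.

Assuming similar obesity prevalence, the full-cohort estimate is roughly 0.8 times yours plus 0.2 times theirs. With no association at all among the omitted families, four points becomes about 3.2. To erase it, their babies of obese fathers would need to be about 17 points higher, an implausible reversal at a region where individuals typically vary by several points. Missing paternal details probably track marital status and education, which you already adjust for.

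Mothers' reports of paternal size will also put some men on the wrong side of BMI 30. With perhaps 15 to 20 obese fathers, a few misplacements could move the estimate somewhat. But mothers cannot know their babies' methylation, so this should tend to weaken an association.

Cell composition is similarly too small a lever. A ten-point shift in a leukocyte population that differed by as much as ten methylation points would produce only one point.

I would take the result at face value as an observational association: cord leukocyte IGF2 methylation was about four points lower with paternal obesity, plausibly one to seven, with little evidence of a difference at H19. The regions need not move together, so H19 does not undermine it. Report the exclusions, compare retained and omitted families on the available characteristics, and state that paternal BMI came from the mothers. The size is imprecise and transmission through sperm is not established, but the missing fifth is no good reason to discount the finding.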